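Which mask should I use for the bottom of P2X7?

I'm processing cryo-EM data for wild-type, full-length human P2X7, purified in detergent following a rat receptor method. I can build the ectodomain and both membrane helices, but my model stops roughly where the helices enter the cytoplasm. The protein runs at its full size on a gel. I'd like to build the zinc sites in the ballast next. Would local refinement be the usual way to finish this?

Look at your solubilization buffer before spending time on masks. Rat methods typically use 8 mM cholesteryl hemisuccinate (CHS), and human P2X7 needs about twice as much. A shortage produces the pattern you describe, with density fading before the first helix and after the second while everything else holds up. Your gel also argues against proteolysis.

Make another batch, **extracting at final concentrations of 40 mM dodecyl maltoside (DDM) and 17 mM CHS**. Per 50 mL, use 1.02 g DDM and 517 mg CHS Tris salt, sonicating the stock to dissolve it. Ordinary 5:1 mixtures fall well short. You don't need to raise CHS in the later buffers.

Meanwhile, run 3D classification on your existing particles. Look for otherwise matching classes with and without the cytoplasmic domains. Any complete class is worth refining, but a mask cannot restore order to particles that lack it.

Use the proportion in that class to compare the old and new batches. The 17 mM figure has given complete maps, though it has not been systematically optimized.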